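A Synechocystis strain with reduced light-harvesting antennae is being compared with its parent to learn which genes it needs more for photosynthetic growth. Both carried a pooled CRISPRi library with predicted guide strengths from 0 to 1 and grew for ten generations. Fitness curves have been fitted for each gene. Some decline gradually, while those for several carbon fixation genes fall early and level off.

The early plateaus matter, because curves sharing a floor can differ only before reaching it. Let D(s) = f_mutant(s) − f_parent(s) at strength s. Suppose D is approximately d below strength w and zero afterward. Then

Area = ∫₀¹ D(s) ds ≈ wd, whereas D(0) ≈ d.

As sensitivity rises, w shrinks and area sinks into noise. Therefore, fit with free intercepts, test both area and D(0) for every gene, and report the union of hits. If even the weakest guides saturate in both strains, both scores vanish, so sample earlier.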